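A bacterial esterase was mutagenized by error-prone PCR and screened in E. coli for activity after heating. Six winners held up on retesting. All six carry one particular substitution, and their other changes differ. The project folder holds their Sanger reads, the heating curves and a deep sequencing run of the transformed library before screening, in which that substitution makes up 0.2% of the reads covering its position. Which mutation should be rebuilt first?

The answer follows from how a winner comes to carry a mutation. Each winner is drawn from the library, so a change that has no bearing on the screen appears in it with probability f, its starting frequency. For k independent winners, the probability that all carry it is f^k.

That probability becomes large when f approaches one. This can happen if a minor template variant or an early PCR error takes over during amplification or cloning. Its descendants collect different extra mutations and look like separate discoveries. When f is unknown, you therefore sequence about four unselected clones before trusting recurrence.

Here, however, f was measured in the very library that was screened, and it is 0.002. The substitution was rare, and 0.002^6 is vanishingly small, even allowing for all the positions in the gene. Starting abundance cannot explain the winners, and a few unselected clones would add nothing useful.

Read the recurrence in the usual way, as enrichment by the screen. Build the shared substitution first, alone in a clonally purified, sequence-verified parent, and compare its heat tolerance with that parent's in fresh cells.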